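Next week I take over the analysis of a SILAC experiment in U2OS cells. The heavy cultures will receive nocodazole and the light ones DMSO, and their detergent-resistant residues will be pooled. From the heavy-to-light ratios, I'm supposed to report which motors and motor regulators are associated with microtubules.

A rushed report would call dynein, dynactin, BICD2 and LIS1 unassociated, since nocodazole raises them in these residues while lowering tubulin. Relocation to the nuclear envelope probably lies behind this, though its share of the gain is undetermined.

I'll check mixing with histones and drug action with tubulin and EML4, using dynein for neither. I'll also request images of candidates from each treatment, before and after extraction. Low ratios backed by microtubule localisation will count as associated. Suspected binders with high or flat ratios will go for imaging before I exclude any.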